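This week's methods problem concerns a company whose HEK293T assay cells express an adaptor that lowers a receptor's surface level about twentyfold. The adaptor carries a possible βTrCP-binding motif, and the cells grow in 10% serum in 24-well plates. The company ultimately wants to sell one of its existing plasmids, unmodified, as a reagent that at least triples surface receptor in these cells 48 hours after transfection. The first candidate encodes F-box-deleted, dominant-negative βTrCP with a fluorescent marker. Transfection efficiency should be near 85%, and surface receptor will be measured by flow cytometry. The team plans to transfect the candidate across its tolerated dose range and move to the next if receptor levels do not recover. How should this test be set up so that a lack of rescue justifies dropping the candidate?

What must a negative result establish? It must show that this plasmid, as sold, fails to triple surface receptor in these cells at 48 hours. It need not show whether the adaptor uses βTrCP.

Could untransfected cells hide a success? At 85% efficiency, transfected cells need a rise of (3 − 0.15)/0.85, or about 3.4-fold, to triple the population mean. That is only 3.4/20, or 17%, of the unsuppressed level, so there is ample room. The marker will confirm delivery.

What if the dominant negative is too weak or slow, or the motif is irrelevant? Each would be a real product failure, because the construct and deadline are fixed. Proving βTrCP inhibition would not change the decision.

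Could its other actions mask rescue? Blocking βTrCP disturbs NF-κB signalling, β-catenin turnover and the cell cycle, which might lower receptor expression. Customers would get those effects too, so they cannot excuse a failure.

Could the measurement itself conceal recovery? Trypsin might remove the receptor's epitope, and a bright marker might spill into the dim receptor channel. Unsubtracted background would also compress a true tripling. These matter because they could make a working product look useless.

How would I run it, then? I would keep the planned dose range, with marker-only vector at matched DNA and reagent amounts, in three independent transfections. At 48 hours I would compare background-subtracted mean receptor signal across all live cells. My two precautions would be to harvest without protease and to confirm, using marker-transfected cells with and without the adaptor, that the compensated stain still resolves the roughly twentyfold difference.

If delivery is as expected and the confidence interval stays below threefold at every tolerated dose, I would drop the candidate without further mechanistic work. A possible motif is too little to make me expect rescue, but I would be highly confident in that rejection.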